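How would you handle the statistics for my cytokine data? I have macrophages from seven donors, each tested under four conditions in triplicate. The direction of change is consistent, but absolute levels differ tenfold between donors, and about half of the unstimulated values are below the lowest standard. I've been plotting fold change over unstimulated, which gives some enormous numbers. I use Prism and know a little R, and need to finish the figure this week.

Drop the fold changes and analyse log concentrations, paired by donor. Your enormous numbers come from dividing by baselines too low to measure, and logs with pairing deal with the tenfold spread.

1. Average the triplicates to give one value per donor per condition. Your n is seven.
2. Set values below the lowest standard to half that standard, allowing for any dilution, and flag them. Don't delete them or enter zero.
3. Take log10 and enter the results in a Prism Column table, with one row per donor.
4. Assuming the real question concerns the three stimulated conditions, leave unstimulated out of the model, since substituted values distort its variance. Run a repeated-measures one-way ANOVA with the Geisser-Greenhouse correction, followed by Dunnett's test against the stimulated control, or Šidák's for a few planned pairs. Prism's mixed-effects option copes with missing values.
5. Back-transform the differences and confidence limits to get geometric mean ratios. A log difference of −0.30, for example, is a halving.

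For the figure, plot all four conditions in pg/mL on a log axis, joining each donor's points with a line. Mark the quantification limit with a dotted line and use open symbols below it. If the treatment effect gets lost in the donor spread, add a panel of ratios to the stimulated control, which is a denominator you can trust.

If you need a test against unstimulated, use an exact sign test, which only requires knowing which value is higher. Seven of seven in the same direction gives a two-sided p of 0.016, so keep those comparisons few. A censored mixed model, such as one fitted with brms in R, is better if you must estimate induction over baseline or many stimulated values are also too low. Otherwise, Prism will get you finished this week.

In the legend, state the number of donors, the limit, how many values fell below it and which conditions were tested.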